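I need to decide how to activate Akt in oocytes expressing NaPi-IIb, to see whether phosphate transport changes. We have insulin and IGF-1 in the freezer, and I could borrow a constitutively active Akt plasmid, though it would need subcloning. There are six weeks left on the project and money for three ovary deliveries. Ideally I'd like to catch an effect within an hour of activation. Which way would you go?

I'd use IGF-1. It activates Akt within minutes through the oocyte's own receptors and works at lower concentrations than insulin. Subcloning could eat a third of your time, and active Akt expressed over days can't show an effect within an hour.

1. Use the first delivery to find the conditions. Inject 10 to 20 ng NaPi-IIb cRNA, wait three days, and give 50 nM IGF-1 with 0.1% BSA for 0, 15, 30 or 45 minutes. Follow with a 10 to 15 minute uptake in 0.1 mM labelled phosphate, using 12 to 15 oocytes per group and matching water-injected controls. For treatment and uptake, use ND96 with its KCl replaced by NaCl, since even 2 mM potassium can hide oocyte insulin responses. That's less certain for IGF-1, so also run 0 and 30 minutes in ordinary ND96. Removing potassium is unphysiological and can shift basal uptake, so compare absolute as well as fold changes. Blot parallel oocytes for phospho-Akt so that a negative result is interpretable.
2. With the second, repeat the best time and buffer with and without an hour's pretreatment with 10 µM MK-2206, confirming inhibition on the blot. IGF-1 activates other kinases too, so this ties the effect to Akt.
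3. Use the third to repeat that comparison, ideally by week five.

Insulin at 1 µM is the fallback if your IGF-1 fails to raise phospho-Akt, so include one group in potassium-free buffer in the first run. The plasmid is only worth it if your question shifts to sustained Akt activity.

If you have a voltage clamp, NaPi-IIb is electrogenic, so you can compare phosphate-induced currents at −50 mV before and after IGF-1 or vehicle, making each oocyte its own control.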